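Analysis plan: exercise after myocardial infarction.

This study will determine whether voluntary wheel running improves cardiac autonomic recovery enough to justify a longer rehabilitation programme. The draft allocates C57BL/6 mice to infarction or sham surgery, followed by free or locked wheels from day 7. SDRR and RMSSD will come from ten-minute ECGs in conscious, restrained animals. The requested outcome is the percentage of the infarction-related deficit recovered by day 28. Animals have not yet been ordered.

The combination of C57BL/6 mice and restraint threatens the denominator of this outcome. Their variability is already low enough that infarction may create almost no deficit, making percentage recovery meaningless even if exercise helps. The study will therefore use C57BL/6 × 129 F1 hybrids, whose three- to fourfold higher baseline permits a decline of approximately 60–80%.

**Qualification.** Support for this choice is limited and inconsistent across laboratories, so it will be verified locally. B6129SF1/J mice of both sexes, aged three to six months, and several C57BL/6 mice will undergo ten-minute recordings after the study's acclimatisation routine. Hybrid variability must be severalfold greater. Recordings before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg) must show that difference closing. Reduced RMSSD alone will not count, as both backgrounds respond that way. Failure of either check will prompt redesign before surgery.

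**Numbers.** Power calculations will use the pilot variance, a smaller deficit than quoted above, and only partial recovery. Because about half of infarcted hybrids may be lost, the order will include 2.5 males or two females for each required infarct survivor, subject to local mortality. Deaths will be reported by arm.

**Timing.** All arms will be recorded on days 3, 7, 14 and 28, with day 7 preceding wheel access. Day 1 is excluded because of surgical and buprenorphine effects.

**Estimation.** The analysis will first establish whether locked-wheel infarcted mice fall below locked-wheel shams. For each index, recovery will then be calculated from day 28 means, with a bootstrap confidence interval:

Recovery (%) = 100 × (running infarct − locked infarct) / (locked sham − locked infarct).

**Interpretation.** Without a clear deficit, recovery will be reported as not estimable, and exercise will not be declared ineffective. Similar heart rates will not be taken to imply similar autonomic tone, because intrinsic slowing after infarction may mask sympathetic drive.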